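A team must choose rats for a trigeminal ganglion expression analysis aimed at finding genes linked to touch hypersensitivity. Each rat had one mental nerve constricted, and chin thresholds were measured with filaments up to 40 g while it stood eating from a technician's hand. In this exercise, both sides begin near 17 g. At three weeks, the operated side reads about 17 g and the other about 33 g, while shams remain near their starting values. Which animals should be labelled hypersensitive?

**1. Most people would first pick the rats with the widest side difference. Why does that fail?**

The gap here comes from the uninjured threshold rising. The injured side has not moved, so this rule would select for reduced responsiveness on the opposite side and attach the wrong label to the expression results. Suppression of pain by reward might explain the rise, but that is untested.

**2. How should the labels be assigned?**

For each side, calculate log10(postoperative threshold ÷ mean baseline), ideally using three baselines. Label a rat hypersensitive only if its injured side falls beyond the variation among shams. Possibly none will qualify, in which case the tissue can inform on nerve injury but cannot be tied to touch hypersensitivity.

**3. Could a 15 g paw kit be used to screen replacement animals?**

No. Rats trained to rear and feed continuously expose the chin, but their thresholds average roughly 16–32 g. Filaments must reach 40 g to capture baselines. These figures come from one laboratory, so confirm the range before surgery.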